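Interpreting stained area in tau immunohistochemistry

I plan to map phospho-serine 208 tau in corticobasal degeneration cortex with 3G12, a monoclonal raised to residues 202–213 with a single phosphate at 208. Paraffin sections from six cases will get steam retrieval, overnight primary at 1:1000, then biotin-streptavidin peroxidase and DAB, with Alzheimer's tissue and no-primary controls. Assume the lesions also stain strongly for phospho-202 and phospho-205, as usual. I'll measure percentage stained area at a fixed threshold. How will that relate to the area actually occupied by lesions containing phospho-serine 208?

The first difference I notice is between the immunogen and the tissue. The peptide carried one phosphate, whereas lesion tau often also carries phosphates at 202 and 205. Could phospho-threonine 205 block 3G12 and hide serine 208? It lies within the immunising sequence, so that is possible, and the Alzheimer's control would not cancel the error, since its tau is multiply phosphorylated too.

How strong would the effect have to be? An antibody usually depends on a few key residues, here presumably centred on phospho-208, and being in the peptide does not make 205 a critical contact. Strong staining for 202 and 205 also describes whole lesions, and does not mean that every molecule carries both. To erase a lesion, blocking would have to be severe and affect nearly all of its phospho-208 molecules. With densely packed tau, overnight incubation and amplified detection, a moderate loss of binding should mostly lighten lesions that still cross the threshold. Nothing here points to severe blocking, and strong Alzheimer's staining would argue against it. Comparing singly and triply phosphorylated peptides would check it directly, if I wanted to claim that a negative lesion lacks the modification.

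I also wonder whether a threshold chosen on Alzheimer's tangles would transfer. Corticobasal degeneration has fine threads, astrocytic plaques and diffuse pretangles, which can be fainter. I could lose some of these, while DAB spread slightly widens the strong profiles. I would not assume those errors cancel, but they should be modest if I set the threshold on the corticobasal sections and inspect the overlays.

I therefore expect percentage stained area to track the area occupied by phospho-serine 208 lesions reasonably well, including those also phosphorylated at 202 and 205, without a large systematic underestimate. I would report it as phospho-208 immunoreactive area, a threshold-dependent measure of lesion burden, and go ahead as planned.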